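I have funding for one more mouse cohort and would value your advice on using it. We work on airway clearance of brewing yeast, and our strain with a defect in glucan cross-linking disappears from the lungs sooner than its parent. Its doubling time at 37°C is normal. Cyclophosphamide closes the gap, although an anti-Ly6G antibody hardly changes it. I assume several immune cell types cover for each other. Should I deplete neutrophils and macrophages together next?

Overlapping defences are possible, but so is a thermal effect. Cyclophosphamide can take about a degree off core temperature, sparing a fragile strain the nightly peak near 38°C. Your 37°C assay never tested that peak. This explanation rests on little direct evidence, but the first check needs no animals.

1. Assay parent, mutant and a complemented strain at their routine temperature and at 36, 37, 38 and 39°C, verified to ±0.2°C. Use liquid cultures and agar spots, since they can disagree.

2. Over three or more independent runs, calculate mutant growth rate divided by parent growth rate. Look for a decline that complementation removes.

3. In the final cohort, record core temperature through light and dark phases, starting before treatment.

4. If the mutant is heat-sensitive, compare vehicle, drug, and drug with warming to vehicle temperatures. A gap that reopens with warming implicates cooling.

5. If relative growth and viability are constant, proceed with your double depletion. Verify that both cell types are removed and temperature is unchanged, so that any rescue can be credited to immunity.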